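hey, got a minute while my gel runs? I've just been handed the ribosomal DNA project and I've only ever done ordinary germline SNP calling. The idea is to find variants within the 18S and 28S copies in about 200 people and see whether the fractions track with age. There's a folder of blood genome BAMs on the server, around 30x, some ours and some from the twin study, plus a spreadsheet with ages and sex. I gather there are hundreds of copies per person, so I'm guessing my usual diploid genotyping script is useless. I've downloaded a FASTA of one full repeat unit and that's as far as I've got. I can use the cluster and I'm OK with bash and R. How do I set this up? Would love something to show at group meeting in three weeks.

You're right about the diploid script: you want the fraction of reads carrying each allele. I'd extract rDNA reads, realign them to your repeat unit and call with LoFreq, starting with ten people, five from each study.

Check the BAM headers first, as the two studies may use different references, aligners or settings. These decide which reads you extract, and realigning to one unit won't undo that. If they differ, convert your pilot BAMs to paired FASTQ (samtools collate, then fastq) and remap to the whole genome with one pipeline. The effect on rDNA may be small, so compare allele fractions both ways, and remap everyone if they shift.

BLAST your unit against each build, then pull reads from all matching regions, including unplaced contigs, plus unmapped reads. Don't filter on the original mapping quality, because real rDNA reads map to several places. Realign with BWA-MEM and compare one sample per study against realigning all its reads to check for losses.

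Expect several thousandfold depth. Start with substitutions above 2%, base quality 20 and support on both strands, masking homopolymers and coverage dips in the GC-rich parts of 28S. Then count alleles at those sites in everyone with bcftools mpileup, so uncalled doesn't become zero. Raise its depth cap, which defaults to 250, and skip duplicate removal, which discards real reads at this depth.

In R, model each logit fraction (with a small pseudocount) against age, sex and study, with family as a random effect and FDR correction. Plot age by study first, since batch could masquerade as ageing.

Allow a week each for the pilot, full run and plots, or present the pilot if everyone needs remapping. For group meeting, show coverage, a variant map and agreement between any identical twins, which is your best built-in check.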